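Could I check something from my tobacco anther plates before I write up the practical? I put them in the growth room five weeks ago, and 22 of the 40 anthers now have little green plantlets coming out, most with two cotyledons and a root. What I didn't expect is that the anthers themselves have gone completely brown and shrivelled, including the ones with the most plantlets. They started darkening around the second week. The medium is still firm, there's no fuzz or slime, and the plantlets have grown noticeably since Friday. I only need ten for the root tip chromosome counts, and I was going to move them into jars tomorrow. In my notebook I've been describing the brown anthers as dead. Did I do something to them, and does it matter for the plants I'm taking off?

You did nothing wrong, and the plantlets will be fine. Tobacco anther walls normally brown and shrivel while the microspores inside develop into embryos, and 22 out of 40 is a good response. In your notebook, write "anther wall brown and senescent" rather than "dead".

Go ahead tomorrow. Tease the plantlets apart gently and put them on hormone-free half-strength MS with about 2% sucrose. Take around 15 to allow for spares, from different anthers where possible, and note which anther each came from.

Give them one to two weeks to make fresh roots, then collect actively growing white tips for your counts. Expect 24 chromosomes in haploid Nicotiana tabacum, against 48 in the parent, though an occasional plant may have doubled spontaneously.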